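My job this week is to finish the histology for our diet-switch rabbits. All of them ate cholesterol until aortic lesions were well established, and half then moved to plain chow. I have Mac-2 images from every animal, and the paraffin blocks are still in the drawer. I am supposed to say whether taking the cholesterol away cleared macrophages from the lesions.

What catches my eye is Mac-2 paired with cholesterol withdrawal. Mac-2 detects galectin-3, which only some plaque macrophages carry, and withdrawal raises that share. The chow group could therefore lose many macrophages and stain just as much. I will cut adjacent sections from the blocks, measure total macrophages with RAM11, and stain the neighbouring section for galectin-3. For each rabbit, I will report the RAM11 result as content and the galectin-3-positive fraction separately as phenotype. Until then, I have only Mac-2-positive area, and total macrophage content is undetermined.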